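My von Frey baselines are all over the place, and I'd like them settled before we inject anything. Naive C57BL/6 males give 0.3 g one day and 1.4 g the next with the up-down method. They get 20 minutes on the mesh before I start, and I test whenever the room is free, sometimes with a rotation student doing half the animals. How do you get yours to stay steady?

The biggest gains will come from longer habituation and a single tester. Twenty minutes is short for C57BL/6 males, and exploring, grooming and dozing mice give very different thresholds.

- Habituate them to the chambers for an hour on two or three days. On test days, allow 30 minutes in the room and 60 on the mesh, with opaque dividers.
- Have one person test every animal throughout, since both technique and the tester's scent affect thresholds.
- Book the same quiet slot each day, and avoid the day or two after cage changes.
- Test only awake, still mice with all four paws down. Press the mid-plantar surface until the filament just bends, hold for two to three seconds, and leave at least 30 seconds between applications.
- Count only brisk withdrawal, shaking or licking, and always start with the same filament, such as 0.6 g.

Collect three baselines on separate days and average the last two. Differences of one filament step are normal, but group means should settle, often around 1 g.

To see whether the tester explains it, plot your existing data by person and time of day. If scatter persists, check the filaments on a balance and look for fight wounds, then try response frequency to ten applications each of 0.16 g and 0.6 g filaments.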